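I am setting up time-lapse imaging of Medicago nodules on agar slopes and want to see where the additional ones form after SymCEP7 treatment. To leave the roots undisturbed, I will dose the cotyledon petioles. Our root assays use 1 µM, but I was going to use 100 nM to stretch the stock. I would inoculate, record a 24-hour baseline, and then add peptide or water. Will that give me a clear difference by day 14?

Probably not, because 100 nM on petioles has no detectable effect. Returning to 1 µM would be worse, as that root-effective dose lowers nodule numbers and holds back their appearance when applied to shoots. Use 10 nM, within the shoot's promoting window of 10 pM to 10 nM, and pilot it alongside weaker dilutions and water.

Also record your baseline before adding bacteria, then dose at inoculation. Shoots don't need the 48-hour pretreatment that roots do, but a day late seems ineffective. Support for that is modest, so try both schedules in your pilot.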